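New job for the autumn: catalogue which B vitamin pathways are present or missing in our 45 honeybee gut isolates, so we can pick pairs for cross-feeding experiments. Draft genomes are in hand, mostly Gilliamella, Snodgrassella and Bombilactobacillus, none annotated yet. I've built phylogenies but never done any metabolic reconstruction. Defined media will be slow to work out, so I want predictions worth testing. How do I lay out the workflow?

I'd annotate everything consistently, score each pathway step by step, and check the gaps by hand before choosing pairs. You don't need full metabolic models for that.

1. Check the genomes with CheckM2 and GTDB-Tk. Aim for over 95% completeness and under 5% contamination, since missing sequence looks like auxotrophy.

2. Annotate with Bakta, then assign KEGG orthologues with KofamScan. Include complete references, such as Snodgrassella alvi wkB2 and Gilliamella apicola wkB1.

3. Score B1, B2, B3, B5, B6, B7, B9 and B12 against KEGG modules, consulting MetaCyc for alternative routes. The anvi'o program anvi-estimate-metabolism can automate this after its own KEGG annotation. Keep the individual steps, because where a pathway breaks determines which precursor could rescue it.

4. Record salvage genes and transporters, including the ECF systems common in lactobacilli. Then call each pathway complete, precursor dependent, absent or uncertain.

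5. Verify important gaps with tblastn, inspect contig ends, and map the calls onto your phylogeny. Several genes missing across close relatives is convincing. One missing step, especially a phosphatase in riboflavin or folate synthesis, often means an unrecognised substitute enzyme. Missing B12 synthesis may just mean the organism doesn't need it.

6. Shortlist five to ten pairs. Favour a donor with a complete pathway and a recipient with a clear gap, an uptake route and few other requirements.

If you also want help designing media, run gapseq on the shortlist to suggest amino acid and carbon needs, but remember that its gap filling can add the very reactions you found missing. A shared medium will need sugars for the fermenters and organic acids for Snodgrassella.

Before any coculture, test recipients in complete medium, with one vitamin omitted, and with donor filtrate added to that dropout. Use vitamin-free casamino acids, wash the inoculum and passage two or three times, because carried-over vitamins can hide a real requirement.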